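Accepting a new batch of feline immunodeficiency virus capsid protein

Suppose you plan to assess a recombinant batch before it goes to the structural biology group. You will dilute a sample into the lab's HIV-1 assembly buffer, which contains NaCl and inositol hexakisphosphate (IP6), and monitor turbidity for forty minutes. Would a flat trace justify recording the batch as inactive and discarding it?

1. Keep the batch, because one salt cannot establish inactivity. With IP6, HIV-2 GL-AN capsid protein assembles readily in glutamate but barely, if at all, in NaCl. Findings vary among labs, and for feline protein this is only a risk to check.
2. Compare 1 M sodium glutamate with 1 M and 3 M NaCl. To isolate the salt's effect, fix protein concentration, IP6, pH and temperature.
3. Read absorbance at 350 nm, then use electron microscopy, since aggregates scatter too.
4. Record the batch as able to assemble if any condition yields ordered particles.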